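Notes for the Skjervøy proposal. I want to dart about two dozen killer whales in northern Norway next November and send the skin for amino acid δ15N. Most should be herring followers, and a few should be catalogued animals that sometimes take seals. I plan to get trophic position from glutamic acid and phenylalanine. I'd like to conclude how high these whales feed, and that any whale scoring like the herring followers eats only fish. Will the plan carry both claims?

As written, it carries neither. In this population's skin, the usual equation gives a trophic position (TP) near 2, which would make my whales grazers. That is about two levels short. The Glu − Phe gap probably widens less per step than the equation assumes. It also misses occasional mammal-eaters.

I need proline reported too, since the proline equation gives plausible values in this material. Labs get differing results with it, though, and it can misrank species or, in killer whale teeth, put mammal-eaters below fish-eaters. So I need my own check.

First I'll pick whales with well-known diets, ideally herring specialists and frequent seal hunters. Each group's expected TP is one plus the diet-weighted mean TP of its prey. With herring at 3, the specialists belong at 4.

Next I'll calculate TP = 1 + (Pro − Phe − 3.1)/4.5, keeping those constants before I try any others. Beside it goes TP = 1 + (Glu − Phe − 3.4)/7.6, and I'll compare both with the expected levels and order. If I get only herring specialists, a match supports only the level.

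Then I'll propagate the constants' uncertainties, 3.1 ± 1.7‰ and 4.5 ± 2.2‰, which means a standard deviation of about 1.5 levels near TP 4. Group means should land within about half a level of my expectations, themselves based on assumed diets, with fish-eaters running high. All comparisons stay within skin from this population.

My second claim has to go, because even this TP won't separate fish-eaters from occasional seal-eaters. Threonine doesn't track diet in their skin either. The first thing to try is clustering the multi-amino-acid profiles and checking the clusters against known diets.

I'll rewrite the aim around group TP. If proline matches level and order, I'll report it. If it matches only order, I'll call it a relative index, and if it reverses the groups, I won't rely on it.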